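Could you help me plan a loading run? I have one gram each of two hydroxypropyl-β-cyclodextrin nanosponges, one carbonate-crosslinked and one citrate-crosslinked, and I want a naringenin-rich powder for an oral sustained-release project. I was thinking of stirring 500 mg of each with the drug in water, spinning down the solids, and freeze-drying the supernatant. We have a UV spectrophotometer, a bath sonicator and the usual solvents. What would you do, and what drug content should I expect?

Change the loading procedure before you use any polymer. For naringenin in both of your networks, soaking in ethanol and keeping the filtered solid gives about ten times the loading of the route you describe. Water does favour cyclodextrin binding, but that will not get you the richer powder. The gain may come from having the drug fully dissolved, or largely from retaining the bulk polymer and whatever solution dries on it. You need not settle that to proceed.

1. For each network, dissolve 1.0 g of naringenin in 100 mL of absolute ethanol, giving 10 mg/mL.
2. Add 500 mg of nanosponge, giving 5 mg/mL. Stopper the flask, wrap it in foil, and stir for 48 hours.
3. Filter and keep the solid. This is your product.
4. Dry it for 72 hours at 25 °C.
5. Weigh 20 mg into 10 mL of ethyl acetate, sonicate for an hour, and stir overnight in a closed vial.
6. Clarify the extract, dilute it into the range of your naringenin standards in the same solvent, and read it at 288 nm.
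7. Multiply the concentration by the dilution factor and extraction volume to get drug mass. Subtract that from the sample mass to get carrier mass, and calculate percentage loading as 100 × drug mass / carrier mass.

Expect the carbonate network to carry about a fifth of its own mass in naringenin, and the citrate network about a quarter as much as that. Report these as total loading, since the extraction also counts drug on the surface.

The carbonate product suits your purpose well. It shows no drug crystals under the electron microscope and releases naringenin over days without a burst, although exactly where the drug sits is not established. Start the carbonate flask first, and take that powder into your sustained-release work.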